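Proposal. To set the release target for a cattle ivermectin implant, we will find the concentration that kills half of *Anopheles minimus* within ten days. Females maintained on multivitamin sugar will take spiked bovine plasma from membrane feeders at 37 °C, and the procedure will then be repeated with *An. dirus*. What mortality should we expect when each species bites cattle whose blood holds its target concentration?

Review. The threshold will be measured in one medium and applied in another. Equal concentrations need not have equal effects across media, however alike the untreated groups appear.

Ivermectin in plasma kills more *An. minimus* than it does in whole blood, so I would expect fewer than half to die, and the implant to fall short. For *An. dirus* the bias is reversed, and lengthy vitamin feeding raises the LC50 further, so that target would probably be needlessly high. The reversal remains unexplained, and its size with cattle would need measuring.

Determine each species' target separately in fresh bovine whole blood, and share no conversion factor between them. Restrict the supplement, 5% multivitamin syrup with 5% sucrose, to the 48 hours after emergence, which appears to support control survival without most of the LC50 rise. Thereafter supply 10% sucrose alone.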